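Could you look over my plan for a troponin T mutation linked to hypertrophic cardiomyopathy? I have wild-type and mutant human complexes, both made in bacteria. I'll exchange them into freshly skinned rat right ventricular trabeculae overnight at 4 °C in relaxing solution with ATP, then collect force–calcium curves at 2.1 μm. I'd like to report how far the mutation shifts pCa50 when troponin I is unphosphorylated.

Your proteins start without phosphate, but expect troponin I in the exchanged muscle to carry around 0.9 mol Pi/mol, about half the native level. As planned, you would be measuring the mutation against a partly phosphorylated background.

1. For each complex, run a Phos-tag troponin I Western with the pure protein, unexchanged tissue, newly exchanged tissue and tissue taken through a sham force protocol.
2. Calculate (1P + 2 × 2P)/(0P + 1P + 2P) from the bands with zero, one and two phosphates. Human 1P runs with rat 0P, so estimate their shares using the exchanged fraction from the troponin T bands.
3. Unless both groups are low after exchange and stay low, dephosphorylate both just before recording. Do the same if you can't blot.
4. Wash mounted trabeculae three times in rigor buffer, then three times with its EGTA swapped for 1 mM MnCl₂. Add lambda phosphatase at 3,000 units/mL for an hour at room temperature, then give three ten-minute relaxing washes.

Other myofilament proteins lose phosphate too, so handle both groups identically. Record the curves, blot those trabeculae, and report the mutant's shift relative to treated wild type.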